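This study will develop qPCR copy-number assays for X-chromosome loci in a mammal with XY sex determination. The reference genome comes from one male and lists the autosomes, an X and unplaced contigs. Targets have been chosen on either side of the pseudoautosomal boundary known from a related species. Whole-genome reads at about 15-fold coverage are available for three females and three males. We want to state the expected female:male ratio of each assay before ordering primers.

Predictions will rest on measured linkage. A male assembly that lists no Y can carry megabases of Y sequence within its X or autosomes, so neither coordinates nor a borrowed boundary guarantee that females possess a target.

1. We will normalise each animal to its autosomal depth, retaining sites with no reads.
2. We will plot S = 1 − (mean female depth / mean male depth) in windows along every chromosome, since chromosome averages conceal misplaced blocks. Unplaced contigs will be scored individually.
3. We will apply these starting cutoffs, adjusted to the histogram peaks, and leave intermediate scores unassigned.

|S|Class|Predicted female:male ratio|
|---|---|---|
|Below −0.5|X-specific|2|
|−0.5 to 0.5|Autosomal or pseudoautosomal|1|
|Above 0.7|Candidate Y|0|

4. We will check that candidates are covered in every male, compare them with Sry, and confirm them by male-specific PCR. Confirmed blocks will be removed from the X panel.

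Because true Y sequence can score below 0.7, every final assay will also be tried in both sexes.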